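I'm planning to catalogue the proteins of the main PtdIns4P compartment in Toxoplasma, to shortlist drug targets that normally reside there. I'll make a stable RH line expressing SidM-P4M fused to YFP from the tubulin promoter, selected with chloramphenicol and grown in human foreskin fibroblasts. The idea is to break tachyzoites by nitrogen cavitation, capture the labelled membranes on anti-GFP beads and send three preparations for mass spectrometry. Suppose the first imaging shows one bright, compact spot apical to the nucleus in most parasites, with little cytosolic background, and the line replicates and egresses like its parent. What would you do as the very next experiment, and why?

A compact spot apical to the nucleus is where I would expect the Golgi, a plausible home for PtdIns4P. But the apicoplast and endosome-like compartments crowd into the same region, so position alone doesn't identify it.

An aggregate seems unlikely given the consistent location, and the low background argues against much cleaved YFP. Normal replication and egress make serious toxicity unlikely too. Cavitation and bead capture will bring contaminants, but those can be handled when I design the purification.

What gives me more pause is the word "normally". P4M works best as an imaging probe expressed briefly and weakly in large mammalian cells, where it occupies little of the available lipid. Here it is made continuously from a strong promoter in a tiny cell, and nearly all of it sits on one small structure. It could compete with the adaptors and lipid transfer proteins that bind PtdIns4P, slowing export and causing membranes to swell or neighbouring compartments to cluster. That would still look like one bright spot.

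Does healthy growth exclude this? I don't think so, because selection favours parasites that tolerate the probe, and trafficking may have spare capacity in culture. Three mass spectrometry preparations would all share the distortion, and stalled cargo would look reproducibly resident. Even colocalisation within the line could mislead me, since a marker might have been drawn into the spot. I need to see the same compartment in parasites without the probe.

My next experiment would therefore be immunofluorescence of the line beside its parent, using antibodies against a Golgi resident and the endosome-like compartment marker proM2AP. I would score the size and separation of those structures blind, in non-dividing parasites, and see which carries the YFP. If the spot matches a compartment that looks the same in both lines, I would go on to capture, whereas distortion would mean lowering expression first. I think a reasonably normal Golgi is the likelier result, but I am not sure enough to build a target list on it unseen.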